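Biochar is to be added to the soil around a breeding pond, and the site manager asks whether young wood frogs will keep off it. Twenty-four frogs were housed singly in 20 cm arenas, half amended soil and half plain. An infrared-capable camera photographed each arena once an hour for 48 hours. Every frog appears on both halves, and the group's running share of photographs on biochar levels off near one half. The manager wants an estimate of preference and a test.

Begin with how a photograph arises. A frog alternates between moving and resting, and over the period of interest it spends some fraction p of its time on biochar. Photographs spaced evenly across that period catch it there in roughly that same fraction.

This reasoning fails when pictures cover only the first hour or so. Early stillness and exploration can then give about 50% even if the animals later rest elsewhere. Here the pictures span two full days and nights, all frogs used both halves, and the running share has steadied. That problem is absent, and the ordinary calculation applies.

First, a frog on the dividing line touches both soils, so discard positions within a central strip 2.5 cm wide.

Second, count each frog's remaining positions, T on biochar and C on plain soil. Every picture stands for the same length of time, which cancels from the ratio, leaving occupancy = 100 × T / (T + C). Hourly spacing adds some noise, which can matter for a borderline effect, but it should barely shift the group mean.

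Third, successive pictures of one frog are related, whereas separately housed frogs are independent. The sample therefore consists of 24 occupancy values.

Fourth, equal halves imply 50% if there is no preference. Subtract 50 from each value, drop zeros, rank the absolute differences, and sum the ranks of the positive ones. This is the Wilcoxon signed-rank statistic, from which software gives a two-sided p-value. With only one amendment, no correction across products is needed.

Finally, report the typical occupancy with its confidence interval. If the interval is tight around 50%, conclude that the frogs showed no substantial avoidance of this soil over two days in the arenas. There is no need to repeat the recording.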